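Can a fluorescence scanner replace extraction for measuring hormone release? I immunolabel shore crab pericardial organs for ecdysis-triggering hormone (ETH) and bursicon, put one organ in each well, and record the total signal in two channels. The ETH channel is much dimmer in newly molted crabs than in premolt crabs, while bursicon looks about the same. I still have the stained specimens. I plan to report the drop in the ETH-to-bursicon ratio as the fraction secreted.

Put those specimens under a microscope first. Your scanner cannot distinguish emptied terminals from absent ones. Most ETH lies on the anterior and posterior bars, and losing these from fragile, newly molted organs can remove around 95% of it. Bursicon runs throughout the organ, so dividing by it corrects little. Only a marker confined to the same regions could track their recovery.

Score the bars by anatomy with the ETH channel hidden, list exclusions by stage, and compare complete specimens. If completeness is uncertain, report the signals with that caveat and claim no fraction secreted.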